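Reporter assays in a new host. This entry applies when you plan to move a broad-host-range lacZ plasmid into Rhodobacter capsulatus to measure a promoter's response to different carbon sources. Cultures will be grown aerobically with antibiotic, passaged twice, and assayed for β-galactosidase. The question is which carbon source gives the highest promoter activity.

Establish that the actual reporter plasmid persists before comparing activities. In aerobic Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP, but cultures carrying pBBR1-lacZ or RSF1010-mRFP grow with less than one plasmid per chromosome. Gentamicin sulfate at 300 µg/mL corrects their low copy number. Neither that result nor that dose can be assumed for Rhodobacter, so proceed as follows.

1. Choose a candidate marker and a dose suited to your host. Gentamicin is a reasonable first candidate. Use wild-type cultures only to reject drugs that fail outright, because rapid growth arrest does not guarantee plasmid retention.

2. Obtain three independent clones carrying the exact lacZ construct. This matters most, since changing either cargo or origin can change maintenance under the same drug.

3. Grow each clone on every carbon source through both passages. A starter culture cannot show what will remain at harvest.

4. Include wild type without antibiotic and pBBR1-mRFP with the same marker. The former reveals assay background, while the latter provides a comparison plasmid.

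5. Assay the enzyme and extract total DNA from each harvest. Paired samples let you relate activity to plasmid abundance, and total DNA retains the chromosome.

6. Use qPCR with standard curves to quantify the marker and a single-copy chromosomal gene. Divide marker copies by reference copies. The reference in CGA009 is dxs, but confirm that your chosen gene occurs only once in this host.

7. Reject the setup if any ratio is below one. This demonstrates poor maintenance without identifying its cause. Change the marker, trying gentamicin if you began with kanamycin, and repeat the measurements.

8. Recheck revived stocks, because the earlier result describes the cultures you sampled.

When all clones carry several copies and agree in activity within each condition, keep that selection and compare the carbon sources.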